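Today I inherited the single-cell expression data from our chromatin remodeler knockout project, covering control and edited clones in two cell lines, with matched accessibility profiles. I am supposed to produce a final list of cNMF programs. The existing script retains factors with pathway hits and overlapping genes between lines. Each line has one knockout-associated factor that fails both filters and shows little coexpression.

Those filters assume that responding cells all do the same thing. If each derepresses different genes, I would be deleting the response itself.

I need to know whether the high-usage cells resemble each other. For every factor, I'll take its top 20 genes and top 5% of cells with nonzero usage, then compute median cell-cell Pearson correlation in 200 draws of up to 100 cells. For clones with at least 20 cells, I'll also calculate the Spearman correlation between median usage and median distance to the clone centroid in 30 principal components.

Neither number means much alone. I'll permute genes independently, refit at the same rank 30 times, and score the null factors, keeping the observed dispersions. A variability axis should show lower similarity and stronger dispersion correlation.

Then I'll check that usage tracks ATAC peak entropy, and that the associations hold after depth matching and within knockouts. Replication means these properties recur, whatever the genes. The precedent is narrow, so I'll label the factors as variability only if my checks agree.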